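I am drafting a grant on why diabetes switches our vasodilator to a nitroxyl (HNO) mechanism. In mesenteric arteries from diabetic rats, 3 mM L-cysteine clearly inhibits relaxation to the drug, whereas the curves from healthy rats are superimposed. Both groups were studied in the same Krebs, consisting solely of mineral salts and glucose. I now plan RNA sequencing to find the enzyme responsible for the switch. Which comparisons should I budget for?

Budget for another round of myography first, because there may be no switch to explain. In Krebs without a chelator, a drug that releases HNO in both groups could give your pattern. Cysteine at 3 mM, even freshly added, can fail against the reference HNO donor Angeli's salt in healthy rat mesenteric arteries while working well in diabetic ones. With EDTA present, healthy arteries show the inhibition too.

Make the following your first aim.

1. Study both groups with about 26 µM EDTA present from dissection onward.
2. Within each group, obtain complete curves for your drug and Angeli's salt side by side, with and without a five-minute pretreatment with 3 mM cysteine. Each group needs its own successful control. This also checks the EDTA dose, which matters because the effect is documented for just one donor in this artery, and the proposed copper-dependent oxidation of HNO to nitric oxide (NO) is unconfirmed.
3. Probe NO separately with 100 µM hydroxocobalamin for 15 minutes, expecting DEA/NO to shift around four- to eightfold. This cannot replace the Angeli's salt control. Neither can ODQ, which blunts both mediators.
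4. Estimate ΔpEC50 (control minus scavenger) and the difference in maximal relaxation, each with a confidence interval. Convert to a fold shift using 10^ΔpEC50. Accept either reduced potency or a reduced maximum as inhibition.

Let the outcome decide the sequencing. If cysteine inhibits both agents in both groups, the data favor HNO throughout, without proving it, and your evidence for a switch disappears. If Angeli's salt is inhibited in both groups but your drug only in diabetes, comparing healthy and diabetic arteries by sequencing becomes reasonable. If neither agent is inhibited in a group, that assay has failed.

In the preliminary data section, keep the diabetic inhibition, specify the buffer, and describe the healthy result as inconclusive.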